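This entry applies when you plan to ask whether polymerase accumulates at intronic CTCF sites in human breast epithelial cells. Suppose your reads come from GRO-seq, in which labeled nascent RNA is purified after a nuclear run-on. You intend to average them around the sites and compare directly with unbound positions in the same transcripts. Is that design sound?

Yes. False polymerase bumps arise at these sites in ChIP-seq because their DNA is over-represented in the fragmented starting chromatin, which is why ChIP needs matched input. Your reads come from nascent RNA, so that bias does not apply.

1. Match each control to its site for distance from a splice site. Sharing a transcript and a relative position keeps expression and gene structure from explaining a difference.
2. Orient the windows by direction of transcription and keep sense-strand reads, because those report polymerase transcribing the gene in question.
3. Apply identical mapping filters and bins to both sets, so that processing cannot separate them.
4. Plot the two averages together without dividing by chromatin input, since the library did not sample that material.
5. Profile transcription start sites too, because their known polymerase peak shows whether the assay can detect accumulation.

Proceed as planned. Treat a sense-strand peak confined to the CTCF sites as support for pausing, and otherwise report no detectable average accumulation.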